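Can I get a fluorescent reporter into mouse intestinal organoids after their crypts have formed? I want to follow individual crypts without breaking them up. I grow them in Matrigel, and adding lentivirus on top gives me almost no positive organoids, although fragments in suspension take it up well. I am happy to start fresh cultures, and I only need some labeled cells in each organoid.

Best answer: Try seeding them shallowly in Matrigel mixed 1:1 with packed 0.5 wt% alginate microgels, then add vector above the set gel. You might expect alginate to obstruct delivery further, but this composite largely removes Matrigel's barrier. The rough expectation of 80–90% positive organoids rests on breast cancer organoids and one reporter, so measure your own fraction in a pilot with pure Matrigel, suspension-transduced and vector-free wells. Keep to that recipe, since more concentrated microgels or a higher proportion of slurry make crypts shorter and wider.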